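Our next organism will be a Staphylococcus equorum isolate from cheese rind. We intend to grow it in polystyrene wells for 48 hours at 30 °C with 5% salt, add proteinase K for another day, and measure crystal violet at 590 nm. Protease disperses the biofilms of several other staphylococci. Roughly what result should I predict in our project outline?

You would be borrowing a response from relatives, for a measurement that blends two things: how much stays attached and how readily it stains. Severing a load-bearing component releases material, whereas severing something else may just expose more places for dye to bind. Relatives need not rely on the same component. If protein isn't what anchors your isolate, absorbance could hold steady or climb, and you might discard good enzyme as faulty.

I would leave both size and direction open. In a salt-tolerant lactic acid bacterium, protease can intensify staining of established biofilm, as can periodate, perhaps by leaving a looser layer in place. There, DNase can reduce staining at two days despite salty spent medium, so extracellular DNA may be the scaffold. For your organism this is only a suspicion.

Settle it with a pilot using all three reagents, each with its complete buffer control and a cell-free blank. Count attached cells in parallel wells. If protease disperses your strain, stain and counts should fall together. If stain rises without a rise in counts, suspect altered dye binding, and see whether the DNase wells point to DNA.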